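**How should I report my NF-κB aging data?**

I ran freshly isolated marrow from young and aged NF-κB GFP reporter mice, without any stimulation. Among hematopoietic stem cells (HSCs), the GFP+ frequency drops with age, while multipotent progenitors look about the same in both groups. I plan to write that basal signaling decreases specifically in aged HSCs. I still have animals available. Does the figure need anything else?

**Best answer:** This pattern can arise even as signaling increases. A cell is counted only while it is both detectably green and still an HSC. Mild chronic activation may fail the first requirement, and strong activation may drive differentiation, failing the second. Your unchanged progenitors are compatible with that.

The essential addition is independent evidence from fresh cells: phospho-p65 (Ser536) in pooled Lin− Sca-1+ c-Kit+ (LSK) cells, plus HSC Il6 transcripts and surface IL-6R and TLR4. Keep your sentence only if those also decrease.

Before interpreting GFP, confirm that aged cells can induce it. Give LSK cells eight hours of LPS (200 ng/ml) with Pam3CSK4 (1 µg/ml), alongside untreated aliquots. Also seed 500 GFP+ or GFP− HSCs from each age into methylcellulose, transfer 5,000 cells on day twelve, and compute 1 − (GFP+ secondary colonies / GFP− secondary colonies).

If endogenous activity rises, induction holds and this deficit grows with age, report increased signaling with possible loss of activated HSCs. Neither mechanism has been shown directly, and other reporters may behave differently. Fate tracing would test the exit.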